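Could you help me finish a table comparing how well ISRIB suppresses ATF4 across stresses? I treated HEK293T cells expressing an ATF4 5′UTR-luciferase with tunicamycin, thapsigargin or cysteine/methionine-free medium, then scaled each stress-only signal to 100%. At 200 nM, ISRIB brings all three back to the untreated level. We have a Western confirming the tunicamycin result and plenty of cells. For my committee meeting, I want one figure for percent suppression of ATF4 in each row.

Measure endogenous ATF4 under each stress, starting with the starvation row. That is where your table is most likely to mislead. Without cysteine and methionine, ISRIB can bring luciferase all the way down while the ATF4 band remains between its fed and starved intensities. A matching Western under ER stress gives no assurance about this.

Use one plating for untreated cells and all three stresses, with vehicle and ISRIB versions of each. Collect the luminescence and blot samples at a single time point, and repeat independently so that you can judge the scatter. Keep tunicamycin on every gel as your reference for complete suppression.

Next, undo the 100% scaling and examine fold induction over untreated cells. You will probably find that starvation gives the smallest rise. Losing a small rise is poor evidence that the response has gone, and your scaling makes it look as convincing as losing a large one.

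Then give the table two columns, one for reporter and one for protein. Fill each with 100 × (S − I)/(S − U), using stress alone for S, stress with ISRIB for I, and untreated cells for U. Where S − U is barely larger than the variation among replicates, mark the entry as unreliable. Quote the protein column when you tell the committee how much ATF4 was suppressed.

A surviving starvation band does not indicate bad compound if the tunicamycin band is suppressed. Neither does continued eIF2α phosphorylation, which lies upstream of ISRIB's action. To pursue the band, test whether higher doses reach a plateau, and assay ATF4 transcript levels and protein decay. A luciferase control lacking the upstream open reading frames can show whether amino acid shortage is restricting enzyme production.

Present any explanation as tentative. The mechanism is unsettled, the evidence for the discrepancy is narrow, and your matched harvests will have to establish its size.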